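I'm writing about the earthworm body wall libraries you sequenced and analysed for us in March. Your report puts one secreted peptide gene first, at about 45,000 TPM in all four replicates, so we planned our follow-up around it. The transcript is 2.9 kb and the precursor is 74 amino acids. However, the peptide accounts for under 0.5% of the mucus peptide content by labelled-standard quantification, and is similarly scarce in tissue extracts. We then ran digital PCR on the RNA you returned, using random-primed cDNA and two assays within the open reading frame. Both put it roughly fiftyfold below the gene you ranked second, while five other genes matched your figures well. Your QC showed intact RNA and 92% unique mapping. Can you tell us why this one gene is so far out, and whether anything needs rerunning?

Most likely our figure is inflated by reads outside the coding region, and your measurements are right. The coding region occupies only about 225 bases of the 2.9 kb, but reads anywhere on the transcript count towards its TPM. Some short peptide genes have far deeper coverage over a long 3′ untranslated region (UTR), so TPM overstates their peptide-coding RNA. Replicates would share this error, and mapping QC would miss it.

The quickest test is for us to plot coverage along the transcript and search any highly covered stretch against sequence databases.

- The likeliest finding is a deeply covered 3′ UTR and few coding reads. This can occur with a correct gene model, for unclear reasons.
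- An abrupt jump could also mean the model has been joined to something abundant, such as mitochondrial or ribosomal RNA or a neighbouring gene. We would split the model.
- A narrow peak over a repeat in the UTR would call for masking it.
- High coverage across the coding region too would mean checking for misassigned paralogue reads and for variants under your primers.

Only the analysis should need rerunning, with no new sequencing. We should correct any reference errors and reissue the table for all four libraries, ranked by coding-region depth (aligned bases from start to stop codon, divided by that length). Evenly covered genes should broadly keep their order, but we would inspect every leading candidate's coverage and check the new ranking against your measurements.

If coverage is inconclusive, digital PCR on the 3′ UTR alongside your coding assays, and RT-PCR across any suspected join, should settle it. Please hold follow-up that depends on this gene ranking first. The second gene is currently better supported.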